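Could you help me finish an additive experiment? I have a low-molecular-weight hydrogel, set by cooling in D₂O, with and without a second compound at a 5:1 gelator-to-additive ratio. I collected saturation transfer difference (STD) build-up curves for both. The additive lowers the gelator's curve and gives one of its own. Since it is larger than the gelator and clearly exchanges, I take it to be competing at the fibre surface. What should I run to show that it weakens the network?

Measure how much gelator is dissolved and whether the additive is in the solid before claiming weakening. Competition presumes a limited set of sites, whereas your fibres can accommodate new material. Neither size nor exchange excludes co-assembly, and tighter binding can depress gelator STD by slowing release.

Start with gels matched in gelator concentration. When their intensities stop changing, acquire fully relaxed proton spectra with a coaxial standard. Subtract the visible share of each compound from one to obtain its solid fraction.

Then run carbon-13 cross-polarisation magic angle spinning, without drying, which would precipitate free additive. Broadened additive resonances alongside your STD would favour co-assembly, and an accompanying gain in solid gelator could mean reinforcement. Narrow resonances matching pure additive call for diffraction to check for its own crystals. If resonances are missing and its STD is weak, suspect surface contact, possibly with no mechanical effect. Increased dissolved gelator is the result that would favour weakening.

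Finish with replicate storage modulus measurements, since this interpretation has little testing across gelators. Your present curves are compatible with any outcome.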